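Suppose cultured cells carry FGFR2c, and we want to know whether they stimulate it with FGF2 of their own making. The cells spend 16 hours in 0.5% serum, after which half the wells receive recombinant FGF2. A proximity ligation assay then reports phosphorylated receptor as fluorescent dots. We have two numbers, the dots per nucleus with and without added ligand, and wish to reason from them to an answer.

Make the main measurement in 10% serum, run 0.5% serum alongside it for the same 16 hours, and stain for the cells' FGF2 in both.

To see why, write a rough model of the signal:

S = B + R × f(E + A).

Here B is background, R is responsive receptor, E is endogenous ligand, A is added ligand, and f rises from zero to a plateau.

Untreated wells report f(E). If making FGF2 requires serum, starvation drives E down and S approaches B, just as in cells with no loop. Stimulated wells remain bright because A is large. The positive control therefore tests R and says nothing about E.

Full serum preserves E, and staining wells without added ligand tracks it. If staining and basal dots both fall on starvation while added FGF2 still works, suspect an interrupted loop.

The model omits activators in serum, so verify the basal signal with an FGFR inhibitor, FGF2 neutralization and FGF2 knockdown.

Whether E falls must be checked in your cells. The evidence is narrow, and other laboratories find that some FGF loops survive starvation.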